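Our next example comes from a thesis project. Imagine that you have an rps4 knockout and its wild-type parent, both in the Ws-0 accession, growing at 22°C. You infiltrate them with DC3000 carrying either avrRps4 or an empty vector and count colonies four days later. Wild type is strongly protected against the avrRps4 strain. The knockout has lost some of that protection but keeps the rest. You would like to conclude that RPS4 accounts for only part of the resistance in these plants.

Bacterial counts in a knockout reflect whatever defenses remain active under your growth conditions. In Columbia, those defenses can hide the loss of RPS4 at 22°C and then fail at 24°C, partly because Columbia carries the temperature-sensitive gene SNC1. A Columbia knockout that looked like wild type would therefore need a warmer test.

Now look at our accession. Ws-0 lacks functional SNC1, and the knockout already shows a phenotype. We have no particular reason to expect two more degrees to change the answer, so we analyze the counts we have.

For each genotype, take the mean log10 count with empty vector and subtract the mean log10 count with avrRps4. That gives protection. The wild-type value minus the knockout value is what RPS4 uniquely supplies, and the remainder is resistance that works without it.

Your conclusion stands, labeled as Ws-0 at 22°C. Findings on temperature vary among laboratories, so check your leaf-height readings and confirm the difference in your normal independent repeats.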